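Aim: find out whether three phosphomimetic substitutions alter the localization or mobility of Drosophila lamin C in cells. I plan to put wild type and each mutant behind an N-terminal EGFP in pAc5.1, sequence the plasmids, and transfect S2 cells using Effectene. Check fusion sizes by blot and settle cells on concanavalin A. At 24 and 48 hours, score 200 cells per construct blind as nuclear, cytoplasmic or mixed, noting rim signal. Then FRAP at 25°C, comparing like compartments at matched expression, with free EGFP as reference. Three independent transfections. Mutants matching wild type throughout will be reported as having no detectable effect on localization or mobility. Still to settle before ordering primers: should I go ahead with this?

A newly made EGFP-lamin C molecule has to fold, enter the nucleus and assemble, so I would first ask whether the construct obstructs any of that. Lamin C has no CaaX motif and needs no farnesylation, and the tag leaves its nuclear localization signal intact. EGFP could subtly alter head-to-tail assembly, but wild type carries the same tag, and its rim signal will show whether incorporation is working. Cleavage could release fluorescent protein that mimics a soluble mutant, which your blot should reveal.

The actin promoter then keeps supplying protein, so heavily transfected cells may accumulate nucleoplasmic lamin or aggregates regardless of sequence. That could distort recovery curves, but you are comparing like compartments at matched expression, and the two time points should help expose effects of accumulation. Assembled wild type may barely recover during FRAP, making increased mobility easier to detect than a further decrease. This limits sensitivity without invalidating the comparison.

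The cells themselves face little that should disturb the result. They are imaged at their normal growth temperature and need no carbon dioxide. Concanavalin A flattens them and can hinder cytokinesis during prolonged attachment, but settling them for imaging is unlikely to reorganize the lamina differently between constructs. Mitotic cells will disperse their lamin naturally, although they should be a small, recognizable minority.

Finally, an acidic residue imitates phosphate imperfectly, and the tagged wild type can itself be phosphorylated. Either could hide a real role for these sites. However, your proposed conclusion concerns detectable effects of the substitutions, and does not claim that phosphorylation is irrelevant.

I would order the primers and go ahead as planned. I am fairly confident that the main risks are covered, and that your wording for a negative result is appropriate for these fusions in S2 cells.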